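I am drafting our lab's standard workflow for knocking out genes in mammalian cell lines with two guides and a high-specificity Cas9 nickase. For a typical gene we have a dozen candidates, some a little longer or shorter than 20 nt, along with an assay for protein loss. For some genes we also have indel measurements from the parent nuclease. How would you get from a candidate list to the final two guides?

The customary route is to rank guides singly with the nuclease and pair the winners, but it rejects guides that would work well with the matching D10A nickase. Filtering by spacer length has the same flaw. Write the workflow around direct testing of pairs instead.

Fix the nickase first, with eSpCas9(1.1)-D10A as a sensible starting choice. Assemble all PAM-out, opposite-strand pairs up to roughly 100 bp apart, regardless of length or old indel values. Aim for several partners per guide.

Require three independent transfections with equal total DNA, alongside non-targeting and one-guide controls. Read delivery at about day 3 and protein loss at about day 10. For each well, subtract background from the knockout fraction and divide by the fraction transfected.

Make it a rule that a guide leaves the list only when all its pairs are clearly outperformed. Confirm the front-runners by repetition and sequencing across both nicks, then use predicted off-targets to separate equals.

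Some weak guides will stay weak. There is too little evidence to say how many, so run the comparison for each gene.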